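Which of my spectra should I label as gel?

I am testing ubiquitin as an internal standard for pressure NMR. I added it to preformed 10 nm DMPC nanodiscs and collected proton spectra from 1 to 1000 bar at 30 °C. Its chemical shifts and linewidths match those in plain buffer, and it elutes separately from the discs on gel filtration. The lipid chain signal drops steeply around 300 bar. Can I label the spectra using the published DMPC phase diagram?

Acyl-chain proton signals broaden and lose height when lipids gel, so a sigmoidal drop marks the transition in the sample you actually measured. Yours falls where ordinary DMPC should gel, and you can use the published diagram.

That diagram becomes misleading when a protein is embedded in the disc. A 10 nm disc has room for only about four lipid shells around a small protein, and simulations suggest that the nearest two stay disordered while the others gel late. The midpoint can then rise by about 600 bar, much as if the sample were 10 °C warmer.

Your ubiquitin, however, elutes separately and has the same spectrum as it does in buffer. It is free in solution, and the bilayers have nothing inserted in them.

The usual estimate therefore holds. Multiply 60 bar/°C by the 5 °C between your temperature and the melting point of about 25 °C, and you get 300 bar. Label spectra well below that as fluid, those well above it as gel, and those on the steep part as transitional.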